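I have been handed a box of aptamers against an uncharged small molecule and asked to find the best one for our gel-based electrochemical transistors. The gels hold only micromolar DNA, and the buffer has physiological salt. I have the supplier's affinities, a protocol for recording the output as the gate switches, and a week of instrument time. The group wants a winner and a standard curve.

What will this device actually see? A Donnan estimate would predict almost nothing, but I shouldn't give up on that basis, because refolding can evidently change capacitance. That means I need a shape change as well as affinity. If the free aptamer already sits in its bound shape at some temperature, it will bind silently there, and on either side the signal could point opposite ways. One afternoon's ranking would miss that.

So I'll spend the week on temperature, using 21, 25 and 35 °C plus wherever the device will operate. I need triplicate gels and matched nonspecific DNA. Each setting gets its own steady baseline, then increasing doses with 15-minute waits. I'll keep R = ΔV − ΔV₀ signed and fit convincing responses to R = Rmax·c/(KD + c), using free ligand for c.

Flat spots get extra temperatures and calorimetry. If a sign flips, impedance should show the capacitance change flipping too. My winner must respond strongly in one direction throughout our range, or I'll request a thermostat. The precedent is slim, so I won't borrow anyone's crossover temperature.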